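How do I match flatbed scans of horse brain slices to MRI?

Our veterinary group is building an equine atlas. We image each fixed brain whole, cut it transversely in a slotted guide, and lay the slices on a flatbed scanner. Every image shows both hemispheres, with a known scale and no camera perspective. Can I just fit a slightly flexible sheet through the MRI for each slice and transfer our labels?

Best answer: Use two sheets, one for each half. Your scanner removes perspective, but it cannot undo movement in the guide. The hemispheres can spread apart and probably creep past each other from nose to tail. A single sheet smooths over that offset and misplaces medial labels.

Segment each hemisphere as its own 3D mask. Convert the scans to grayscale at MRI resolution, and score matches with MIND descriptors, which describe each pixel's resemblance to its neighbors. For each mask, run rigid, affine and then in-plane fitting, the last with roughly 32 control points and Gaussian radial basis functions.

Now free those points in all three directions at once. Otherwise you merely distort anatomy taken from the wrong level. Human slabs can need 6 to 7 mm of depth freedom, so start generously and see whether your fits hit the bounds.

Transfer labels through T = wT_left + (1 − w)T_right, tapering w from one on the left to zero on the right. The sliding is inferred, so test accuracy on equine landmarks withheld from fitting.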